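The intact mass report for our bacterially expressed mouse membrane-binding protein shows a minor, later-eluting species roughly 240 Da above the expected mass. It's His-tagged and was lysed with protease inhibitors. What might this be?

My best bet is palmitoylation, which adds 238.2 Da and would explain the later elution on reversed phase. E. coli lacks the mammalian palmitoyltransferases, but some proteins acylate themselves on a reactive cysteine using the host's acyl-CoA. The mass alone doesn't prove it, though.

The main alternative is a noncovalent HEPES adduct (+238.1 Da), if that was in your buffer. This should coelute with the unmodified protein and diminish with better desalting or more source energy. The usual inhibitor and His-tag modifications fit poorly: AEBSF adds 183 Da, PMSF 154, gluconoylation 178 and phosphogluconoylation 258. The 239.7 on an AEBSF bottle is a coincidence, since that is the mass of the hydrochloride salt.

First ask the facility for the exact shift and its uncertainty, and whether there are companions at +210, +236 or +264 Da, which would suggest other bacterial fatty acids. Then treat a denatured aliquot with 0.5 M hydroxylamine at pH 7 to 7.4 for an hour at room temperature, alongside a matched NaCl control, desalt and rerun. Selective loss of the late peak strongly supports a cysteine thioester. If it survives, consider acylation of a lysine or the N-terminus.

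Peptide mapping can locate either kind. Use brief TCEP reduction near neutral pH, since DTT and alkaline digestion strip thioesters, and extend the gradient to high organic solvent to recover the greasy peptide. Mutating the candidate residue then confirms the site.

For routine work, a few percent is often tolerable. In membrane assays, however, a small acylated fraction could account for much of the binding, so compare hydroxylamine-treated and mock-treated protein, prepared without denaturant, before relying on this batch.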